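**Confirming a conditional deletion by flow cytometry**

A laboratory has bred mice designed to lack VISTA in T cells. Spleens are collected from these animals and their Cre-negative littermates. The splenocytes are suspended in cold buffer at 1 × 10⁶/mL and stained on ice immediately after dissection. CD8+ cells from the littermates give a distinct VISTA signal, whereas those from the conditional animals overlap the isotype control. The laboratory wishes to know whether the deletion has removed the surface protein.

Compare the genotypes directly, using the littermates as the positive reference. Gate live, single CD3+ CD8+ cells, subtract each sample's isotype median from its VISTA median, and plot one value per mouse. Background staining in conditional animals alongside clear staining in littermates supports successful deletion.

More caution is needed when T cells have been cultured. Activated mouse CD8+ cells can increase VISTA and sustain it for three days or longer when densely plated, but a day below approximately 3 × 10⁶/mL can leave normal cells resembling knockouts. The change is easily misattributed to activation. The boundary is provisional, and workers who culture their cells should check it by staining before and after reseeding.

These splenocytes, however, went straight from the animal to the stain. The figure of 1 × 10⁶/mL describes a brief suspension in cold buffer, with no period of dilute culture, and the littermate cells remain positive. The standard staining procedure is appropriate, and the result can be accepted as loss of surface VISTA through deletion.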